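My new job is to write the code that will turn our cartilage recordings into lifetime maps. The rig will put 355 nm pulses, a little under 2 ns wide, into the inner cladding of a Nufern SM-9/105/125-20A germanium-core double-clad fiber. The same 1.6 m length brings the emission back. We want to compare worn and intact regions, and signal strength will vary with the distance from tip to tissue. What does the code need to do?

The usual first attempt would be to take the centroid of the entire record. Here that would partly map probe distance. This fiber produces a background pulse ahead of the tissue pulse, and its share grows as the tissue signal weakens. If a fifth of the light came 16 ns early, I'd underestimate the lifetime by 3.2 ns.

I'll ask for saline and dim-cartilage traces from our actual probe, at normal power in all channels, to see whether our detector resolves the gap. The code should verify that the blank never saturates and has died away before the cartilage signal starts. If they overlap, I'll request a longer fiber, keeping blank subtraction as the fallback.

Given a clean gap, I'll set each channel's gate at the intervening minimum and keep the tissue's full rise and tail. Lifetime is then sum(t × signal)/sum(signal), minus the instrument response centroid with the fiber's round trip included. I'll write the gating function first and pass only its output to the mapping routine.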